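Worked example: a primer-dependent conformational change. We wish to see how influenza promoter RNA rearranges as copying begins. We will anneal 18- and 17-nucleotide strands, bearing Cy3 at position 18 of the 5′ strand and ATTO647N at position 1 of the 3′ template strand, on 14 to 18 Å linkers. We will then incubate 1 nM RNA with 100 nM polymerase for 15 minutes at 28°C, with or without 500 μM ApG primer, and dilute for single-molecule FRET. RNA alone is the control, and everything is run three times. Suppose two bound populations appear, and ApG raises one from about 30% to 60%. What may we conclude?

The final number is a share of doubly labelled, bound RNA, so the RNA is worth following from the start. Unannealed strands and molecules with a dead dye do not give ordinary dual-label bursts, and unbound duplex is located by the RNA-only control. Some complexes may be lost to surfaces or dissociate on dilution. For loss alone to turn 30:70 into 60:40, however, ApG would have to remove about 70% of one population, or half of all complexes. That is an unlikely effect of a dinucleotide and would show in the burst counts or free RNA peak.

At the binding step, the dye on the template tip could obstruct entry into the active site and leave dead-end complexes. To overturn the reading, it would have to prevent normal template positioning while still allowing a large response to a primer that pairs with the first two template bases. With a long, flexible linker, that is a strained explanation. The dye may bias the exact proportions, but the response argues against a wholly inert population. Extension of the labelled template would test catalytic competence directly.

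At dilution, ApG could leave the complex unless it is also present in the recording buffer. Such loss would shrink the shift, so it cannot explain the increase, although 60% might understate occupancy at 500 μM. No nucleoside triphosphates are supplied, so the RNA cannot proceed into elongation products.

The supported conclusion is that bound promoter occupies at least two conformations and that ApG favours one, doubling its share and raising its odds about 3.5-fold. That state is most plausibly the initiation arrangement, with the template's 3′ end in the active site and stabilised by primer pairing. The experiment shows a primer-dependent rearrangement preceding copying, without measuring synthesis itself.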